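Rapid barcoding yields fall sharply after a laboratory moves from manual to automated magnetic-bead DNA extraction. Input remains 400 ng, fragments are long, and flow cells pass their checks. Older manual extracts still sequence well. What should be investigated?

The likeliest cause is something carried over in the automated eluate that inhibits the transposase, such as guanidine salts, ethanol or a component of the elution buffer. Rapid barcoding has no cleanup before tagmentation, so the eluate makes up most of the reaction. Check whether dilute extracts, which need the most volume, perform worst. A260/230 well below 2 supports carryover, although some elution buffers lower it themselves and a normal ratio does not exclude it.

If the robot is a Qiagen EZ1, its elution buffer may inhibit above about 2 µl per reaction, possibly through sodium azide. That limit is unconfirmed, so test 2 µl made up with water. Even about 125 ng can close a bacterial chromosome with RBK004.

Otherwise, try a 1× AMPure cleanup, with two washes in fresh 80% ethanol and a brief air dry. Elute in 10 mM Tris, pH 8, for 10 to 15 minutes at 37°C, then requantify. Put the original eluates on a magnet first to remove any residual extraction beads.

Next, check that 400 ng is real. RNA inflates NanoDrop readings, so use a Qubit dsDNA assay and add an RNase step if they disagree substantially. Very long DNA can also dissolve unevenly and supply few molecules for its mass. If it is viscous or replicate readings vary, warm and mix it, or shear lightly to around 20 kb.

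One barcoded run should separate these possibilities. Include two or three automated extracts untreated, diluted and cleaned, a sheared aliquot, a good manual extract, and that manual DNA diluted in a blank eluate from the robot. Compare bases per barcode after an hour or two. Rescue by dilution or cleanup, together with suppression by the blank, confirms inhibition. Rescue by shearing alone points to length or viscosity. You can then wash and reuse the flow cell.

If carryover is confirmed, review the robot's wash, drying and elution settings, and use water or Tris for elution where possible. Otherwise, use less eluate, or make the cleanup routine if that gives too little coverage. Should that fail, ligation barcoding avoids the transposase, and manual extraction will cover urgent samples.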